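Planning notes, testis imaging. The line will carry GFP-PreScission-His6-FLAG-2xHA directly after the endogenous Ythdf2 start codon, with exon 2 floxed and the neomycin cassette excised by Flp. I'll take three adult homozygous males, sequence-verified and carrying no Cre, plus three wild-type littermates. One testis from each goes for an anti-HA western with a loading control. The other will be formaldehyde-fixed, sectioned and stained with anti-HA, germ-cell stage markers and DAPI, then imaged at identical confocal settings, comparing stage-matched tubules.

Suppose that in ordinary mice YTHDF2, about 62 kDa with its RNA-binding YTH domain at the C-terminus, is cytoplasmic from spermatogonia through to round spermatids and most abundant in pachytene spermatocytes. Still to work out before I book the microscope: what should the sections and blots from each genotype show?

The knock-in uses the native promoter, so the fusion should follow normal Ythdf2 expression. Without Cre, exon 2 stays in place, and the neomycin cassette is gone. Anti-HA detects only the fusion, with GFP and the small tags adding roughly 33 kDa.

Could a tag that large disturb the protein? It would have to destabilise or relocate it to change these images. GFP folds independently and is attached to the end of a long, disordered region, far in sequence from the folded YTH domain, so there is little reason to expect either.

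The three homozygotes should each give a main band at roughly 95 kDa. Wild-type lanes should show no specific band, including at 62 kDa, with comparable loading controls.

Tagged sections should show cytoplasmic HA signal around DAPI-stained nuclei from spermatogonia through round spermatids, brightest in pachytene spermatocytes, in normal-looking tubules. Wild-type sections should show the same stage markers but only background in the HA channel. I'll set exposure on tagged pachytene cells, just below saturation.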